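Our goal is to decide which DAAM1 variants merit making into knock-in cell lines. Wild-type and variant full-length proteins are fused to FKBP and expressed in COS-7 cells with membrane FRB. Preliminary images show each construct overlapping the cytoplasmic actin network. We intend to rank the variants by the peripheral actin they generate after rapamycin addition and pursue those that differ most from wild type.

The overlap with actin suggests that these constructs are tethered, so a ranking based on rapamycin alone could confuse poor delivery with low activity.

Each construct will instead receive about 15–20 minutes of 1 µM rapamycin and 500 nM latrunculin A to release and capture it. When actin nodes and membrane enrichment are visible, we will wash into warm medium retaining only the rapamycin and immediately film recovery. We will rank edge actin gain against matched rapamycin-free controls, verifying arrival for every variant because support for these conditions is still narrow.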